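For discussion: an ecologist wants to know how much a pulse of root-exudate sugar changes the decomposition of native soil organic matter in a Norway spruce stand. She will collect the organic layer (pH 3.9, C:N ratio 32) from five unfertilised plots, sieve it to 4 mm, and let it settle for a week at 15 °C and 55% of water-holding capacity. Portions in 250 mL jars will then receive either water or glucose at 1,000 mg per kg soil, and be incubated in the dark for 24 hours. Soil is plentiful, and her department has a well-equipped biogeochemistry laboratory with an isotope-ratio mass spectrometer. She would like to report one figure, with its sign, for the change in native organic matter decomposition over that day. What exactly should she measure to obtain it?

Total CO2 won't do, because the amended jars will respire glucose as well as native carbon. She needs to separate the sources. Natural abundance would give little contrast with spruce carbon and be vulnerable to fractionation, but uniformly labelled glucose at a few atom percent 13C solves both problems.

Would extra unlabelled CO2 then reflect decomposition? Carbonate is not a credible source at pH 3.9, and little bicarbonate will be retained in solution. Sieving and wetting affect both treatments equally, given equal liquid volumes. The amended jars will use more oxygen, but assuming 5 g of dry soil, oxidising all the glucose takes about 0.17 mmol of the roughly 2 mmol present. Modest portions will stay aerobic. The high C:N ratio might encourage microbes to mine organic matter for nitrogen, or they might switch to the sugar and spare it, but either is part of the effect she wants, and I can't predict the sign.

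Those responses need not be alternatives, however. A community could take its energy from sugar and its nitrogen from organic matter at the same time. Headspace CO2 would record the switch in fuel and could miss the mining, so even perfect source separation might give the wrong sign for decomposition.

Whether that possibility is large enough to matter is something only experiment can reveal, and the evidence so far is limited. In spruce organic layers, a day with glucose can lower native CO2 release while gross nitrogen mineralisation climbs severalfold. It may not happen in every stand, but her mass spectrometer lets her check.

She should measure both fluxes in glucose and water treatments from all five plots. Cumulative 24-hour CO2 and its 13C content give native respiration. Parallel portions given about 3 mg N per kg as 15N ammonium, and extracted in KCl at 0, 4 and 24 hours, give gross mineralisation from ammonium amount and label dilution. Net ammonium alone would be masked by uptake. She should report each difference from the control with its own sign, remembering that recycled microbial material can contribute to either. If the signs agree, she has good support for faster or slower decomposition. If they disagree, no single figure is justified.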